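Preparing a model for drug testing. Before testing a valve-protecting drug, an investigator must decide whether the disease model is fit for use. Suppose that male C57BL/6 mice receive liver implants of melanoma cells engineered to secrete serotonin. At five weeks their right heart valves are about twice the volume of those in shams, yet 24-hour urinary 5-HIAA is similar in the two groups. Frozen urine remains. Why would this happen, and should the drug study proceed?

In this kind of model, urinary 5-HIAA can stay close to control values while urinary serotonin rises and the valves enlarge. Nobody knows why. The extra serotonin may leave by another route, such as glucuronidation, or the tumor's contribution may be too small to see against 5-HIAA from the gut. Whatever the reason, a flat whole-body metabolite cannot exclude a local excess of its parent compound, and canceling the study on this evidence could waste a working model.

Assay the stored urine for serotonin, 5-HIAA and creatinine. Calculate log(serotonin/creatinine) for each mouse and compare it with shams from the same period. Findings vary among laboratories, so establish which marker distinguishes your groups, using about seven animals in each. Spike some samples to confirm that serotonin is quantifiable, since it can lie near the detection limit. Tumor burden could account for part of a rise, so include unmodified tumors of matched burden if possible.

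If neither marker rises, test culture supernatant and right ventricular blood for serotonin before giving up the model. If only serotonin rises, proceed with it as the main secretion readout and report both.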